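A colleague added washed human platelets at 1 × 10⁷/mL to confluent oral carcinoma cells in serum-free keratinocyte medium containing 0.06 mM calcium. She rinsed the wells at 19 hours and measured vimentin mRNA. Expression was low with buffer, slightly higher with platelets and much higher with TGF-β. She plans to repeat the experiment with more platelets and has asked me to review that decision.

Raising the platelet dose is the usual first move, and here it is sensible.

I would hesitate if she were using DMEM. Its roughly 1.8 mM calcium can blunt vimentin induction, probably by allowing washed platelets to activate before they reach the cells. In that case, it is worth first titrating EGTA, added just before the platelets. Her medium contains only 0.06 mM calcium, however, and has no serum to supply more. Calcium is already low, so chelation has little to offer and could detach her cells.

She should go ahead with 1, 2 and 4 × 10⁷ platelets/mL, keeping the volume of platelet buffer equal across wells. She should retain the buffer control and the TGF-β control at 20 ng/mL, then rinse and collect RNA at 18–20 hours. Her low baseline and strong TGF-β response show that vimentin has room to rise. If it stays low across doses and platelet preparations, she can report a weak response under these conditions.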